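Dear student,

A test proven on one form of its target can be blind to another. Fly biologists find germ cells with an antibody against the protein Vasa. In hybrid ovaries, early germ cells may show only the other parent species' Vasa, which that antibody cannot bind, and living cells get recorded as lost.

Chemists who follow excited molecules by ejecting their electrons with light can miss an entire stage, possibly because the light is too low in energy to ionise that state. In each case, failure to respond is mistaken for absence.

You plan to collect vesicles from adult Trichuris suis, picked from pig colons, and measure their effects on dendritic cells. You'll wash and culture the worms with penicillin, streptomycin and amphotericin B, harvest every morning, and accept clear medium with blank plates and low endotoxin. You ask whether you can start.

Your acceptance tests were proven on ordinary bacteria, and mycoplasma is your unbound Vasa or unionised state. It rarely clouds medium, generally misses routine plates and makes no endotoxin. With Ascaris, it can persist through your drugs and contaminate vesicles. If whipworms carry it too, which needs checking, you might report bacterial stimulation as worm activity.

Better detection alone won't rescue a contaminated harvest, so begin with a pilot of prevention. Give half the worms ciprofloxacin, at 10 µg/mL in washes and 5 µg/mL continuously in culture. Test both groups specifically for mycoplasma every day, and compare motility and vesicle activity before settling on those doses.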